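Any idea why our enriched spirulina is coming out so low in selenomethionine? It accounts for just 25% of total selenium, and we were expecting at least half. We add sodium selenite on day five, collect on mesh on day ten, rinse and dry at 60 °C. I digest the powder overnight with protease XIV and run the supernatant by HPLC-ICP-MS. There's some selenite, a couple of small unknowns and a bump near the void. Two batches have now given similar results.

My best bet is incomplete extraction, with some oxidation. First measure total Se in the powder, supernatant and residue, and compare the supernatant with your summed peaks.

1. If much remains in the residue, improve the digestion. Bead-beat or sonicate 50 mg in 5 mL Tris at pH 7.5, add 20 mg protease, and incubate overnight at 37 °C, then repeat with fresh enzyme. Poor column recovery or unknowns that shrink on redigestion suggest leftover peptides.

2. The void bump may be selenomethionine oxide. Compare it with a peroxide-treated standard, and treat some extract with 5 to 10 mM DTT to see whether selenomethionine rises. If so, freeze-dry your next batch and run digests promptly.

3. Conversion may really be low, since spirulina can retain selenite or reduce it to elemental Se, which protease leaves behind. Residue Se that dissolves in 1 M sodium sulfite suggests the latter. Try a lower dose split over the first few days of growth, with less sulfate and a more thorough rinse. If selenite is a sizeable share, try three isotonic washes with 25 mM phosphate, which may displace surface selenite that inflates the total. The benefit is uncertain for spirulina, so compare the extract peaks against your usual rinse.

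Run a selenized yeast reference such as SELM-1 alongside, because a spike won't test release from protein. If the result remains ambiguous, reflux some powder in 4 M methanesulfonic acid for about 16 hours. Getting 25% again would point to the culture conditions.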